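Does unchanged performance mean that nothing important has been lost? A mouse with a neurological deficit may stay on an upturned wire grid for the full test. It probably compensates with stillness, hooked feet and a curled tail, none of which appears in its recorded time.

A root-dwelling bacterium may go on protecting plants after losing the gene that begins antibiotic synthesis. Its later enzymes can complete the molecule from an intermediate, probably obtained from the soil, host or neighbours. In both cases, a fallback seems to conceal the contribution of what is missing.

The following case calls for similar care.

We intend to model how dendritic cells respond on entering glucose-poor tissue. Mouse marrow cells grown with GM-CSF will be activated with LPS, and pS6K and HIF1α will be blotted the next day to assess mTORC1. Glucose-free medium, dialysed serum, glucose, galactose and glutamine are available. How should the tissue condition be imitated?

The medium determines which fallbacks the cells have. Galactose, like the accommodating grid or the supplied intermediate, opens one: nitric oxide production stops and respiration rises. AMPK remains inactive, so pS6K would suggest that mTORC1 ignores glucose scarcity. HIF1α would nevertheless vanish, because it has a separate, unexplained need for glucose.

Substituting galactose thus fails to imitate a shortage, and glucose should simply be reduced. Allow 8 hours of activation in normal medium, then wash and apply a series from 10 mM down through 2 mM to zero, with dialysed serum and no alternative sugar. After 20 hours, confirm viability and look for increased pACC as evidence of AMPK activation. Judge mTORC1 by pS6K, against a 20 nM rapamycin control.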